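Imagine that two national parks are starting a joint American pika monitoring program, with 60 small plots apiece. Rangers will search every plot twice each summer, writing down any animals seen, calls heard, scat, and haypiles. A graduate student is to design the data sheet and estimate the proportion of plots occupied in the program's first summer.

The student should grade every observation as ambiguous or unambiguous, fit sign-specific models with and without false positives, and report both estimates.

**1. Why plan on two models before seeing any data?**

The dependence on the model is already known for pikas. The standard analysis merges all signs and assumes that rangers can miss residents but never record one wrongly. When each sign has its own true and false detection probabilities, estimated initial occupancy is about three quarters as large. Misplaced calls and old sign judged fresh may contribute, but occasional real sign on little-used plots could also be mistaken for error. It is unresolved which estimate is closer to the truth, and presenting one alone hides how much the choice matters.

**2. What belongs on the data sheet?**

Every search needs a present-or-absent entry for each sign, with old sign omitted. This removes the poor fit that comes with counts of scat and haypiles. One grading scheme takes three things to be unambiguous: a sighting, fresh mucus-bound scat, and fresh scat together with a fresh haypile. That leaves calls, fresh haypiles, and all other fresh scat as ambiguous. Since scat can fall on either side, rangers must grade the individual find.

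**3. How does the student get from the sheets to the result?**

She models the entry for sign s as y_s ~ Bernoulli(z·p_s + (1−z)·f_s), in which z indicates occupancy that summer, p_s is true detection, and f_s is false detection. She lets p_s differ between parks as well as signs, since large differences are expected. In the first fit, all f_s equal zero. In the second, only those for unambiguous observations do, which makes the others estimable. She then repeats the fits with stricter grades and different priors. Finally, she gives the parks both first-summer estimates, with their intervals and the range across those refits.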